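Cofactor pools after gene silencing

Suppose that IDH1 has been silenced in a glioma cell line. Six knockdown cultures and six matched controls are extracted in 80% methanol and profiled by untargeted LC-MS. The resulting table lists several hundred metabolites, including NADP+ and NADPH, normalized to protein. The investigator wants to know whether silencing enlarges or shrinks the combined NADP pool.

Such a table can point the wrong way despite replication, probably because these cofactors degrade and interconvert unequally between groups. How often this happens is unknown, so check. First see whether precursors and pentose phosphate intermediates contradict the apparent change. Whatever they show, extract fresh cultures in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After three minutes on ice, neutralize with 9 µL of 15% ammonium bicarbonate per 100 µL. Quantify both forms that day by calibrated, targeted LC-MS, confirming similar spike recovery across groups. Take the direction from (moles NADP+ + moles NADPH) / protein.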